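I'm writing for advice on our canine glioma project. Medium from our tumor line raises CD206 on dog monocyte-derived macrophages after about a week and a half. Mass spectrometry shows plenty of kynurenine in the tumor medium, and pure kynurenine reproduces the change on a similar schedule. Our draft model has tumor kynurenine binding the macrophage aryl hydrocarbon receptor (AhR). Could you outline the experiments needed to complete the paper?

Your tumor line may be supplying raw material that the macrophages finish into quinolinate. Both of your treatments would allow this, and analyzing tumor medium alone would miss it. I would organize the paper around interrupting that conversion, with the receptor work coming last.

Begin with timing. Treat macrophages with vehicle, kynurenine, quinolinate or the later product NAD+, using one tumor-relevant concentration for all three compounds. Harvest partway through and at your usual endpoint. Quinolinate should get there first if it carries the effect.

Next, locate the chemistry. Give labeled tryptophan to tumor cells and macrophages separately, then move tumor-conditioned medium onto fresh macrophages. Analyze cells and medium over time. Labeled quinolinate that builds up mainly after transfer would indicate a shared pathway, and its timing will tell you when to harvest.

Put most of your effort into the third experiment. Give macrophages vehicle, kynurenine or quinolinate in the presence and absence of UPF648, a kynurenine 3-monooxygenase inhibitor. Do the same with tumor medium, alone and supplemented with quinolinate. Conversion predicts that inhibition will weaken kynurenine and tumor medium, whereas supplied quinolinate will remain active. Measure the fall in quinolinate synthesis, because an ineffective block tells you nothing. Kynureninase knockout would provide independent confirmation.

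Fourth, ask whether those macrophages inhibit CD8 T-cell proliferation. Titrate from roughly 5:1 T cells to macrophages, so that untreated macrophages have little effect and added suppression is visible.

Finally, test whether quinolinate works through NMDA receptors. Look for imitation by an agonist, little further gain when the two are combined, and loss of activity after antagonism or knockdown. Follow Foxo1 phosphorylation and loss, which should release PPARγ from repression.

Describe this route as provisional until then. Its support is largely from mice, the receptor evidence is mostly drug-based, and a role for AhR remains open. Absent quinolinate production, or an undiminished response under a proven block, would redirect you to direct signaling or another metabolic branch.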